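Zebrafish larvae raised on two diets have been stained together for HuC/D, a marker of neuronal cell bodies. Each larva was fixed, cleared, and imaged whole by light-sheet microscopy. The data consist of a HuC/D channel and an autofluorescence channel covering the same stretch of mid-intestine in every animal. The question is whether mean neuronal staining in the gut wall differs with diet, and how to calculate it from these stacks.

Outline the wall on autofluorescence, blinded to diet, and take the ordinary mean.

Each voxel records local staining, so mean intensity equals summed signal divided by outlined volume. This ratio is comparable whenever outlines enclose equivalent tissue. In dissected gut, unnoticed peeling of muscle and myenteric plexus subtracts signal, while incoming bundles add signal if axons are labeled. Such samples require 3D surface inspection and trimming.

These intestines stayed inside the larvae, so handling stripped no layers, and HuC/D leaves axon bundles essentially unlabeled. Both error terms vanish, and the simple ratio stands.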